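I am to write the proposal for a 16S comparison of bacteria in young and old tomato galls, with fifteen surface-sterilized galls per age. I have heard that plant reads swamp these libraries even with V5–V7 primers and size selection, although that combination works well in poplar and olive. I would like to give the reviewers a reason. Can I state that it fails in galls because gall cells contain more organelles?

No, that would present a guess as fact, when the contrast could stem from protocol as well as tissue. I can say that bacterial primers co-amplify organelle genes, and that this preparation leaves galls above 90% host while poplar and olive come out nearly clean. Blocking both organelles improves the galls' bacterial share some twentyfold, though plant reads still predominate.

Other labs' gains vary, so I need my own comparison. I'll propose a sequenced pilot with and without tomato-matched, 3′ C3-spacer blockers against both organelles in the first PCR.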